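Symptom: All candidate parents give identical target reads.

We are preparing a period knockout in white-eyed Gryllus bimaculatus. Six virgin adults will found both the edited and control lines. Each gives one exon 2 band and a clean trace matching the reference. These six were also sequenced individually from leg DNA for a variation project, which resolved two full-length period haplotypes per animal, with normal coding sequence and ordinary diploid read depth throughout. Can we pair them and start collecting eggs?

Yes. Accept the traces as wild type and set up the pairs.

A clean trace can mislead when it is the only evidence about an animal. This strain can carry a large period deletion that removes exon 2 and, in homozygotes, mimics a knockout. Because the deleted chromosome has no sites for the target primers, a carrier yields sequence from its intact chromosome alone and looks normal. A homozygote yields no band. Founders of unknown copy number therefore need to be shown to have two intact copies.

Your variation project has already shown this. It resolved both copies across the whole gene, at diploid depth, in the very animals you will breed. A reference assembly from another member of the strain would not have settled the matter, but these individual data do, and further screening would add nothing.

Action: Record the existing genotypes with the pair numbers, collect eggs, and inject as planned. Rear uninjected siblings to found the control lines, and follow the edit through your usual crosses.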